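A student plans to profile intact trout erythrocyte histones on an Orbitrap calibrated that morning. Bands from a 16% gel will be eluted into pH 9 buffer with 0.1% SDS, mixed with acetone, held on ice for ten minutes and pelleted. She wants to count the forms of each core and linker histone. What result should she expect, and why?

Model answer: Mass drift is the first thing most would question, but the fresh calibration covers that. The weakness is her assumption that a treatment does only its assigned task. Reactive conditions also reach other susceptible groups, and the resulting molecules are easily taken for authentic ones. Crystallographers who use a kinase to phosphorylate a fused peptide can find the linker bound in its place, probably because the kinase has modified the linker too.

Here the base in the eluate corresponds to that overactive kinase. It probably drives acetone to condense into compounds that add to protein. She should therefore suspect weakened parent peaks and too high a count of forms.

Purified histones treated this way can show satellites spaced by +98 Da and lose all detectable H1, a loss that the analogy would not predict. The evidence is limited, and trout proteins need checking, but ten minutes on ice offers no assurance.

She should instead add 33 µL of 100% (w/v) trichloroacetic acid to each 100 µL of eluate, chill for 30 minutes and centrifuge. Cold acetone is reserved for washing the acidic pellet twice, before drying and redissolving. Running a five-histone standard through this procedure, against an untreated portion, should show H1 preserved and no new 98 Da series.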